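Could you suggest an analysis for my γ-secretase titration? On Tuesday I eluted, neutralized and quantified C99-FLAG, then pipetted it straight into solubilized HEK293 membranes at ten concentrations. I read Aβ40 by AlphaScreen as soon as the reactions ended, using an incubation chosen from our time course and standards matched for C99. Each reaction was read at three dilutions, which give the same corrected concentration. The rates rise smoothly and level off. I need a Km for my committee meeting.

Go ahead with an ordinary Michaelis–Menten fit. Curves of this kind become suspect when the C99 has been frozen, particularly for more than a week, because apparent aggregation can distort the bead signal at low substrate. Your C99 went directly from purification into the reactions, so storage played no part. The agreement among your dilutions also supports taking the readings at face value.

1. Average the dilution-corrected readings for each reaction, since they are repeated measurements of one sample.
2. Convert those concentrations to rates, allowing for any initial lag in your time course.
3. Fit v = Vmax[S]/(Km + [S]) by nonlinear regression, where [S] is the C99 concentration in the reaction.
4. Check that the residuals show no trend and that your concentrations extend to both sides of the fitted Km.

Show the committee the points, the curve and both parameters with confidence intervals. Label the result as the apparent Km for Aβ40, since that product's share of total cleavage changes with substrate concentration. Tuesday's data are ready to analyze.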